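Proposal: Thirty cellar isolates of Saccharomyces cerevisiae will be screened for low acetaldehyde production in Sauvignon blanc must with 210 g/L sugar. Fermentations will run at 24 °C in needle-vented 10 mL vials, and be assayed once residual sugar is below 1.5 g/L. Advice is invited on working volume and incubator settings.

Review: Your sugar threshold already answers the standard objection about comparing unfinished ferments. The open settings matter because they govern how readily room air reaches a very small culture. Wherever a product is sensitive to oxidation, less depth and more movement can make its concentration reflect the vessel as much as the organism.

Acetaldehyde is such a product, so a low, shaken fill could make your best isolates look unacceptable, probably through oxygen uptake.

Please specify 5 mL, a tight cap with a 26G needle, and static incubation, the most repeatable arrangement tested. Shaking widens replicate scatter. It usually trims acetic acid at 5 mL, but at 3 mL can lift both that and acetaldehyde far outside the wine range, even when mean CO2 curves match shaken bioreactors. As other groups report inconsistent outcomes, verify the choice with four isolates in six replicates, static and shaken. Look for lower variation and acetaldehyde near 20–80 mg/L.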